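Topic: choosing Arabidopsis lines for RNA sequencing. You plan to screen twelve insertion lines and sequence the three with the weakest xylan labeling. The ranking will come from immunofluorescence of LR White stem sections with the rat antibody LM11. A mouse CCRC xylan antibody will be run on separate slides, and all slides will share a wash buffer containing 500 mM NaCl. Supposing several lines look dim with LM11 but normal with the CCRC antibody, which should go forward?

Do not choose from that ranking yet. LM and JIM antibodies bind less consistently to Arabidopsis LR White sections when the wash contains 500 mM NaCl. Picking the dimmest lines could therefore mean paying to sequence the ones whose slides labeled badly. Normal CCRC signal does not show that the buffer suits LM11. How strongly LM11 itself is affected remains an open question, so test it directly.

1. Prepare 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). LM11 gives interpretable labeling when this is used for the washes and for diluting the anti-rat secondary.
2. Cut adjacent sections from a wild-type stem known to be positive. Assign about three slides to this buffer and three to 500 mM NaCl (29.2 g/L).
3. Label them with the same antibody lots, dilutions and incubation times, and image them at one exposure.
4. Include a slide without primary antibody in each buffer. Lower salt may increase background, which must not be counted as better labeling.
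5. Repeat on a different day, because an intermittent fault can leave one run looking perfect.
6. Compare the brightness and consistency of specific signal. If 100 mM is better on either count, switch and relabel all twelve lines. If both buffers perform well in each run, retain your original buffer. If both perform badly, examine the primary, the secondary and the tissue preparation before ranking anything.
7. Use one buffer for every LM11 slide in the screen, with wild type in each batch. Leave the CCRC slides in their usual buffer.

A line that is repeatedly dim at 100 mM beside bright wild type has fewer accessible LM11 sites, whether through scarcity, masking or thinner walls. Normal CCRC labeling does not disqualify it, since the antibodies can recognize different features of xylan. Send for sequencing the lines that stay dim across runs in the buffer you have verified.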